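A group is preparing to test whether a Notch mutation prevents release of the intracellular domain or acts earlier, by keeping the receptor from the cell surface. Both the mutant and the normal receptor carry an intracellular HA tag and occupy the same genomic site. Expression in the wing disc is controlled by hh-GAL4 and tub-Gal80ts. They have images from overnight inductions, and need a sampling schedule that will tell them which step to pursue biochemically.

Fix the first discs after only two hours at 29 °C, and search the posterior compartment for individual labelled cells at high magnification and full depth. The reasoning follows from how the image forms.

A stain shows all surviving protein made since repression lifted. Overnight induction therefore superimposes every stage of transport, whereas a short pulse restricts the range of ages.

Detection requires only that some cells have made enough protein. Two hours can achieve this in well-separated cells, probably because cells escape Gal80ts at different times, although that explanation is untested. Dark neighbours make each cell readable without clones.

Young Notch still occupies perinuclear endoplasmic reticulum puncta, which Calnexin can confirm. Returning larvae to 18 °C restores repression and lets this cohort advance. Expect Golgi at roughly one hour, apical membrane at two, and endosomes and nucleus at four, checking each with markers.

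If only the mutant fails to reach the apical membrane, pursue transport. If it arrives but lacks the wild type's nuclear signal, cleavage becomes worth testing. Modest delays remain unresolved.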